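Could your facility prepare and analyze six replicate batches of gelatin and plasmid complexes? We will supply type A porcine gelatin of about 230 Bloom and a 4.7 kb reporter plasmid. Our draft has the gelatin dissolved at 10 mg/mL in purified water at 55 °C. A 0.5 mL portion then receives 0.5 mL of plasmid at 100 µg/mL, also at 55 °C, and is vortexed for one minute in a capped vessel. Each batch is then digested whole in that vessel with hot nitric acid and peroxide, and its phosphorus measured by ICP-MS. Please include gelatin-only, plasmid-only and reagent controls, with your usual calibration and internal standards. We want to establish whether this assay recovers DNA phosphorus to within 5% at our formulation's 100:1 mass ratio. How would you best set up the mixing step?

The way you mix gelatin and plasmid can change the size of the complexes and how much DNA they capture, so the question is whether either would reach your phosphorus result. Because we digest each batch whole in its mixing vessel, I don't see how they could. Free plasmid, complexes, clumps and any film on the wall all meet the same acid, and no aliquot is taken while the mixture is uneven. Likewise, any nicking from warmth or vortexing leaves the phosphorus content unchanged, and the cap keeps the liquid in.

The amount delivered does matter. Each batch contains 50 µg of DNA, or roughly 5 µg of phosphorus, so your tolerance is about 0.25 µg. Pipetting warm liquid introduces a small bias, but it should be well inside 5% at this volume, and your plasmid-only controls are dispensed the same way. Even diluted to 50 mL, the digest gives about 100 µg/L, which a suitable ICP-MS method measures comfortably.

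Your hundredfold excess of gelatin is the more serious consideration. Just 50 parts per million of phosphorus in 5 mg would equal your whole tolerance. However, the gelatin-only control measures that contribution, so what remains is the uncertainty in subtracting it. Even a background ten times larger, measured to 2%, contributes an uncertainty of only about 1% of the DNA signal. Residual carbon from the gelatin could also alter the phosphorus response. Digestion removes most of it, and any effect the internal standards miss would appear as a disagreement between the corrected mixtures and plasmid alone. That is precisely the kind of error your experiment is designed to detect.

I can't promise that recovery will fall within 5% before measuring it, but I am confident that controlled addition rates or a special mixer would not improve it. I would mix all six batches just as you drafted, with equal volumes at 55 °C and one minute of vortexing in the capped vessel used for digestion.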